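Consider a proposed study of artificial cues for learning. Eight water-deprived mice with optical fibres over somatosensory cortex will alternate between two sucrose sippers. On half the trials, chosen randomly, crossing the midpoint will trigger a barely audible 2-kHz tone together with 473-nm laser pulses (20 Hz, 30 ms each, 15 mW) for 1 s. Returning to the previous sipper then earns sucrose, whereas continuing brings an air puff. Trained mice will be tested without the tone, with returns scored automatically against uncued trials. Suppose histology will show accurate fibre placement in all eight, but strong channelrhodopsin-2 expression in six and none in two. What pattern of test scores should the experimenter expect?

I start with what optogenetic cueing was built on: neurons that express enough channelrhodopsin to fire when lit, in an animal that can learn from the resulting activity. Six of these mice fit that description. Pulses of 30 ms at 20 Hz and 15 mW should drive cortex beneath the fibre strongly, and somatosensory activity is readily learned as a cue. Mice hear poorly at 2 kHz, so the faint tone is unlikely to overshadow it. The other two lack the essential property, however well their fibres are placed.

The method also assumes that light is not a useful cue by itself. Mice can see 473 nm, and no masking is described, so I have to consider a flash from the connector or implant. To change the pattern, it would have to be noticeable enough for a moving mouse to learn to reverse course on it. Blue light is strongly scattered and absorbed in brain, so little should reach the retina internally. External leakage depends on the build, but a jacketed cable and covered junction leave little, and a faint overhead glow is a much weaker cue than direct cortical activation. A bare, bright junction in a dark box could support learning, but I wouldn't assume that. The two non-expressing mice provide a check, since they receive the same light.

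Could they feel heating instead? The 60% duty cycle gives 9 mW for one second, which I roughly estimate warms nearby tissue by a degree or less. That is unlikely to provide a prompt, reliable signal.

I therefore expect the six expressing mice to keep returning much more often on laser trials than on uncued trials after the tone is removed. The two without expression should return about equally often on both, and may struggle during training too. I would cover the junctions as usual, and suspect a light cue if those two also discriminated.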